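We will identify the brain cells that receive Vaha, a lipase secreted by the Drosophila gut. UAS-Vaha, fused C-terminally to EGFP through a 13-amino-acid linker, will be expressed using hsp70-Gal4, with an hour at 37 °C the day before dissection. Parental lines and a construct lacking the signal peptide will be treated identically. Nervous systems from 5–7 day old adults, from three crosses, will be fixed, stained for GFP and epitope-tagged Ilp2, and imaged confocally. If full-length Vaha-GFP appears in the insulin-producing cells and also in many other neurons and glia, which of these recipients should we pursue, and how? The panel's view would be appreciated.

A cell can be called a recipient only if it did not make the protein itself. The hsp70 promoter responds to heat throughout the fly, so an hour at 37 °C will induce Gal4, and then Vaha-GFP, in neurons and glia, including the insulin-producing cells. A day later, ample locally made protein should remain. This alone could produce the entire pattern.

The controls cannot resolve its origin. Parental lines lack either driver or transgene. The construct without a signal peptide will also be made in the brain, so it should stain broadly, and any weaker or different staining could reflect altered stability or compartment rather than failed transport.

Overexpression or the GFP tag might also send the lipase to inappropriate cells. That would matter once delivery from the gut had been shown, but the linker and C-terminal placement are reasonable, and no mistargeting is needed to explain widespread signal from a ubiquitous driver.

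None of these cells should be pursued as recipients on this evidence, since they most likely express the construct themselves. The experiment should be repeated with a gut-restricted driver, such as mex1-Gal4 for enterocytes, or with Vaha's own regulatory sequences, using a nuclear reporter to verify that the brain is silent. The signal-peptide deletion then becomes informative because it should stay in the gut. Cells that acquire only the secreted form merit follow-up, ideally confirmed with endogenously tagged Vaha that disappears from them after gut-specific knockdown. If the insulin-producing cells pass that test, Ilp2 release is the natural functional readout.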